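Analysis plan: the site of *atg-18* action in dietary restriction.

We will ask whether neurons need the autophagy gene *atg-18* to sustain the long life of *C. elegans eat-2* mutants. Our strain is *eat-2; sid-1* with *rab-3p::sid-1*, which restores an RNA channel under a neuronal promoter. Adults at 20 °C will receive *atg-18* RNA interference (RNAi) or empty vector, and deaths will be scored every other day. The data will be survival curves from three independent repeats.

A survival difference alone will not locate the effect. In this genetic background, *rab-3p::sid-1* also makes the intestine respond to RNAi, and knocking down autophagy genes in the intestine cuts *eat-2* lifespan by about 10–20%. Tissue assignment will follow these steps.

1. We will raise our strain, its unrescued *eat-2; sid-1* parent and an RNAi-competent strain from hatching on empty vector or RNAi against *elt-2*, an intestinal gene. Poorer growth than on vector counts as a response.

2. No response in the competent strain means fixing the RNAi and repeating. A response in the parent means replacing the background. A response in our strain without one in the parent means that knockdown reaches even the young gut, and we will change strains or abandon the neuron-only claim.

3. A response confined to the competent strain leaves weak or late leakage open. Our first attempt to detect it will be to measure silencing of a fluorescent gut reporter in our strain and the parent at the assay ages, with age-matched autofluorescence controls. Greater silencing in our strain indicates leakage. Because the parent itself silences gut green fluorescent protein, equal silencing will support specificity only if enough signal remains to reveal more.

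4. We will confirm that *atg-18* RNAi leaves the parent's lifespan unchanged.

5. We will knock down *atg-18* in an intestinal RNAi strain carrying *eat-2*. Similar shortening means the gut could explain our result. No shortening despite verified knockdown argues against the gut alone.

6. The growth check will include that strain and add *bli-3* RNAi for skin and *unc-112* for muscle, because an intestinal *gly-19p::sid-1* strain also responds in skin. Intestinal *nhx-2p::rde-1*, which rescues a different RNAi mutant, passes this panel, although its specificity in old worms is not established.

Unless these steps exclude the gut, we will report shortened survival as a requirement for *atg-18* in neurons, intestine or both.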